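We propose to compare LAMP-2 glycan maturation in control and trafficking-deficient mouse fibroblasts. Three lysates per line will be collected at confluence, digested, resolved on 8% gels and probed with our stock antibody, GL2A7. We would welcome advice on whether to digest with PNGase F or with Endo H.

Either choice chemically alters the target ahead of its only detector, and detectors can under-report unfamiliar forms. Phage T4 DNA, for example, reads low in dye assays, probably because its sugar-bearing bases interfere. In your case, removing sugars could hide the protein, and apparent loss would replace the comparison you want.

Specifically, GL2A7 can yield a blank lane after PNGase F, with no core band. The evidence across labs is mixed, so try both enzymes on spare lysate beside a no-enzyme mock. I favour Endo H, for which this loss has not been reported. It spares complex glycans, so a larger shift would suggest less Golgi processing. If you also want the core mass, use PNGase F with an antibody validated on deglycosylated LAMP-2.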